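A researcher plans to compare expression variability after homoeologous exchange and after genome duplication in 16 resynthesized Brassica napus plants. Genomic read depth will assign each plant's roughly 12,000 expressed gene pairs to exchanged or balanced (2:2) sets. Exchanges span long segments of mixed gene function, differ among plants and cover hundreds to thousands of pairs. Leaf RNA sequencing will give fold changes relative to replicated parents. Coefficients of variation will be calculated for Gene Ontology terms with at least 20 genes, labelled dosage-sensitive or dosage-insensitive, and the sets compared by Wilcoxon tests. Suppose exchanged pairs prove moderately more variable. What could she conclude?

One consideration is whether the two sets contain comparable genes. If dosage-insensitive genes vary more and are overrepresented among exchanged pairs, composition alone could raise that set's variability. As a rough illustration, suppose the classes have coefficients of variation of 0.3 and 0.4. A ten-percentage-point shift in their proportions would move the average by only about 0.01, and a gap of 0.05 would need a shift of about fifty points.

Such a shift is implausible here. Exchanges capture long segments of mixed function, involve hundreds to thousands of pairs and fall in different places in different plants. Both sets should therefore sample much the same functional mixture, with chance differences of a few percentage points. The class labels also allow direct confirmation by comparing the sets within each class.

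A second consideration is that exchanged sets are smaller, so each term's coefficient rests on fewer genes. With at least 20 genes contributing, this mainly adds scatter, and any small-sample bias is slightly downward, which would not create greater variability among exchanged pairs. Both sets also come from the same plants and libraries and use the same parental references, so general differences in sample quality are shared.

She could reasonably conclude that, in these leaves, homoeologous exchange is associated with moderately more variable expression responses than the balanced duplicated state, and that gene composition is unlikely to explain it. This makes biological sense, because replacing one homoeolog with the other changes a pair's total output whenever the two are unequally expressed, even though total copy number stays at four. The balanced set reflects hybridisation together with genome doubling, so the conclusion applies to that allopolyploid baseline.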